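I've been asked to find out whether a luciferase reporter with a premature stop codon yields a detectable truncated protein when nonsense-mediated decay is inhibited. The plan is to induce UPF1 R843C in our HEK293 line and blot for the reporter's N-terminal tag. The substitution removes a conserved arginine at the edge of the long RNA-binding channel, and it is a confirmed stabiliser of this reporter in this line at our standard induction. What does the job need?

This mutant gives me a moment's pause. As a purified helicase domain at micromolar concentrations, R843C can come down with RNA almost as well as wild type, for all its potency in cells. Not every lab sees the same thing, so if I wanted it as a non-binding control I would have to test it myself against wild type and beads without RNA. To say anything about its affinity I would also need a Kd.

But does any step here depend on its failing to bind? I need the reporter mRNA to survive, and that effect is already confirmed for this reporter, line and induction. My conclusion will concern a truncated protein, and it will read the same however tightly the mutant holds RNA. A binding assay would change nothing that I do.

The ordinary controls are therefore enough: uninduced cells, cells without the reporter, a loading control and a UPF1 blot to confirm expression. I'll induce R843C as planned and probe for the tag.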